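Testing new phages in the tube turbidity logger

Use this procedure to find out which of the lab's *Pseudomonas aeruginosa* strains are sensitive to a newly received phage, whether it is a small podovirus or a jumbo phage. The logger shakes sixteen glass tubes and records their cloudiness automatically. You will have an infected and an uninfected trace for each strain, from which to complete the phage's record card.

1. Log for 24 hours. Some jumbo phages lyse after the control plateaus, which the conventional virulence index misses.
2. Divide the whole infected area by the control area. Treat values below 0.8 as sensitive, a usable though unvalidated rule.
3. Enter the time the cumulative ratio first drops below 0.8, to keep speed distinct from sensitivity.
4. Spot dilutions on 0.5% top agar, or 0.3% for jumbo phages, whose plaques may otherwise be invisible.
5. Lysate components or induced prophages might also reduce turbidity, so mark hosts as confirmed only when single plaques appear.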